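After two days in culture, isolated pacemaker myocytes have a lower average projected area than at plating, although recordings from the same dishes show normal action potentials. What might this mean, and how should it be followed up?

Most likely the cells are remodelling in culture, retracting their ends and becoming rounder, which reduces their footprint without necessarily changing their volume. Normal action potentials are compatible with that, but they only vouch for the cells chosen for recording, usually the healthiest. The average may also reflect a subset of dying cells, true atrophy, loss of larger cells or a measurement error.

I would follow it up in this order:

1. Inspect the original images with their outlines overlaid. Trace 30 to 50 randomly chosen cells per time point, and correct the analysis if it clips thin ends or includes debris and non-myocytes.

2. Plot the distributions of area, length and width alongside cell counts and the fraction of all cells still spindle-shaped. Shorter, wider cells suggest rounding, while a new cluster of small, round objects suggests hypercontracture, which a viability stain will help assess. Falling counts with fewer large cells suggest selective detachment.

3. Image the same cells on a gridded dish at 0, 24 and 48 hours, using the same solution and measuring between beats. This is the most direct way to separate individual shrinkage from a changing population.

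4. Compare membrane capacitance, which may already be in your recording files. Stable capacitance with a smaller footprint favours a shape change, whereas a fall suggests membrane loss, provided the cells were sampled comparably.

5. Record from cells across the size range, photographing each first. Compare firing rate, maximum diastolic potential and funny current density with fresh cells from at least three isolations.

If rounding or detachment dominates, try fresh laminin at 10 to 20 µg/mL and gentler medium changes, and check the contraction inhibitor. Adult mouse sinoatrial cells can round up by 40 hours in butanedione monoxime, much as with no inhibitor. They tend to hold their shape in 20 µM (S)-nitro-blebbistatin, or nearly as well in about 6.5 µM blebbistatin protected from blue light. This varies between labs and doses may differ by species, so compare with your current medium on a split prep, and wash the drug out before recording.

If the smaller cells are viable and electrically normal, carry on with controls matched for time in culture and report the change. If they are abnormal, shorten the culture to 24 hours or use fresh cells for the key measurements.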